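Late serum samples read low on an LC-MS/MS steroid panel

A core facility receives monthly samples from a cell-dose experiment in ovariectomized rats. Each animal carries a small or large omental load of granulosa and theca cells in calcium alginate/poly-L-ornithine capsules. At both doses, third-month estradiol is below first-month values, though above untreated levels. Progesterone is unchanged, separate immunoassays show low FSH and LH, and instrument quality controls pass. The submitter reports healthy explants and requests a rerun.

Likely cause: The decrease may be real, and the gel is the first suspect. Calcium-crosslinked implants can lose estradiol output from about day 40-60 while the other hormones hold. Intact capsules, good viability and minimal fibrosis do not exclude this, and reinjecting samples will not explain it. Flat progesterone makes luteinization a weaker first guess.

Action:

1. Replace monthly sampling with weekly estradiol measurements through day 90, alongside progesterone, FSH and LH. This is the most important change. Leave no gaps during days 60-90.

2. In the next cohort, make capsules with strontium chloride as well as calcium, keeping cell dose and everything else the same. Strontium may prevent both the decrease and visible calcification. Select its concentration with a pilot of integrity, viability and secretion.

3. Include ovary-intact rats and ovariectomized rats with empty capsules of each gel. Matching matters because strontium itself can affect bone.

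4. For each dose and gel, compute the retained fraction, R = (T90 − C90)/(T30 − C30). T and C are the treated and empty-capsule mean concentrations on the indicated days. Values near one indicate stable output. Compare within-animal slopes after day 40 between gels as well.

5. Examine early and late explants for mineral, preferably with von Kossa staining.

Interpretation: Deposits and declining estradiol found only with calcium implicate the gel. If both gels show a decline, or progesterone increases, investigate oxygen supply, cell loss and luteinization.

Limits: Laboratories see different outcomes for reasons not yet understood. Uncoated calcium beads delivered subcutaneously in hyaluronic acid can sustain estradiol for twelve weeks, so strontium is not always needed. Support for the substitution is limited, and stiffness could be responsible instead of calcification. Verify the pattern locally, particularly for other sites, mismatched donors or runs beyond 90 days.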